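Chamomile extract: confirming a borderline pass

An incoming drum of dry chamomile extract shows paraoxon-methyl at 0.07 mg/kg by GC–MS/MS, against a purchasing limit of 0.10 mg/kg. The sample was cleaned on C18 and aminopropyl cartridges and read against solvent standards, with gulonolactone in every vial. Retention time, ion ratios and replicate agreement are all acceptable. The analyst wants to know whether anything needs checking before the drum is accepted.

Likely problem: Paraoxon-methyl and fenchlorphos oxon can read about half their true level against solvent standards while passing those checks. Gulonolactone combined with herbal matrix may itself suppress them, even as it improves other pesticides.

Action: Hold the drum, since it may contain about 0.14 mg/kg. This doubling is provisional and rests on limited evidence. Compare spiked, cleaned extract with equivalent solvent standards, with and without protectant, subtracting unspiked responses. If the extract responds low, requantify without protectant or by standard addition. Confirm 70–120% recovery of an independent spike at the limit.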